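Dear student,

Glance at yeast stained with Annexin V and you might count every bright patch as a membrane wound. Yet the lipid it detects also appears to be exposed at ordinary division scars. A cell wall stain distinguishes them, showing scars as rings and wounds as spots.

Similarly, people counting macrophages at zebrafish tail wounds with a red reporter also count some neutrophils, a different immune cell. A green neutrophil reporter exposes these as cells filled with both colours. Each time, two things give one signal, and another label separates them.

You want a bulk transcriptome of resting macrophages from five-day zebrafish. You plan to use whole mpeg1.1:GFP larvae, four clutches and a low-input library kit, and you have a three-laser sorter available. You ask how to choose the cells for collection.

You have only one identifier, and whatever shares it will be taken for your target. Your scars are metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Even at this age they express mpeg1.1 themselves, so they survive GFP and autofluorescence gating and lend macrophages their transcripts.

A microscopist can reclassify cells afterwards, but you need independent identification before pooling their RNA. Cross in red mfap4 and collect double-positives, excluding neutrophils with a third colour if you can. This pairing needs validation, so run pilot qPCR for all four populations against total GFP cells. Their markers should drop. Watch flt3 especially, as dendritic-like cells may carry both reporters, and count the remaining contaminants by in situ hybridization before fixing your gates.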